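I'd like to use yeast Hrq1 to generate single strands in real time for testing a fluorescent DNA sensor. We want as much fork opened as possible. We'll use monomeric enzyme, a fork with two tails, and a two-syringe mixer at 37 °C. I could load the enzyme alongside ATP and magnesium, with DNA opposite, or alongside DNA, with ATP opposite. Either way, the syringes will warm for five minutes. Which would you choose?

Those five minutes are also an incubation, with a different partner in each layout. A protein need not stay unchanged while it waits, so two routes to one final solution can deliver different amounts of product.

Which route wins has to be learned for each enzyme. Hrq1 does better after waiting with ATP: expect up to roughly double the unwinding, and apparent rates two to three times higher. Using monomer doesn't remove the difference. ATP might reorganise or stabilise the protein, or the enzyme might be spared unproductive binding to DNA, but the explanation is open. In your second layout you would probably get less single strand, and could mistake the weak response for a poor sensor or an inadequate helicase.

I would choose your first layout, with ATP first and DNA as the trigger. Confirm the choice by running both orders on a FRET-labelled version of your fork without the sensor, keeping the warming time equal. Start from 100 nM enzyme, 2 nM fork, 2 mM ATP and 10 mM magnesium. Estimate the ATP spent while waiting as basal kcat × enzyme concentration × time, using syringe concentrations, but don't add extra blindly, since activity can fall above 2 mM. Then use the order with the higher plateau, with the same timed wait, for every sensor test.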